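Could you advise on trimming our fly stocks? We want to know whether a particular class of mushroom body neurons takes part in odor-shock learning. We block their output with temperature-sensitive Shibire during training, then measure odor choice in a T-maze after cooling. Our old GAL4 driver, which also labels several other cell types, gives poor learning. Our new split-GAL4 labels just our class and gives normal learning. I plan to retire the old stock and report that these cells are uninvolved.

Keep the old driver, and test whether learning returns when your candidate cells are spared from its block. Silencing one class can leave behavior intact if others compensate, so the cleaner stock may be giving a false negative.

Map everything the old GAL4 labels. Then express GAL80 through an independent driver that overlaps it only in your class, which suppresses Shibire expression there. Use a UAS reporter to confirm that those cells go dark while the rest stay labeled.

Train the broad, spared and split-GAL4 flies side by side at permissive and restrictive temperatures, with parental controls. Require normal learning at the permissive temperature and intact odor and shock responses.

If sparing your class restores learning, it contributes to the circuit. Together with the normal split-GAL4 result, that suggests redundancy, although the new driver might simply block output less strongly. If learning stays poor, try sparing the other labeled classes.

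Support for this strategy comes from worm odor learning, so let this comparison decide whether it holds in your flies.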